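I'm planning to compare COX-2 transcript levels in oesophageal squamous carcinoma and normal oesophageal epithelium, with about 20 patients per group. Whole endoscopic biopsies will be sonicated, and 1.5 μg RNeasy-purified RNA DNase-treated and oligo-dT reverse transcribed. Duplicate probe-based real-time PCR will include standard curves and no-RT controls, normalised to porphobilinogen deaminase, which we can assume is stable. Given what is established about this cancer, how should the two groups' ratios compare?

COX-2 is well established as being upregulated in oesophageal squamous carcinoma, as well as in adenocarcinoma, while normal squamous epithelium generally expresses little. The issue is whether anything in your measurement would hide or distort that difference.

One consideration is that transcript in a homogenised biopsy need not track protein in the tumour cells. COX-2 is regulated through mRNA stability, translation and protein turnover, so the two can diverge in individual samples. However, your comparison is of transcript levels, and the increase in this cancer involves both message and protein. A mismatch would limit what you could say about enzyme abundance or activity, but it gives no reason to expect the mRNA difference to disappear.

Another is tissue composition. Tumour biopsies contain fibroblasts, inflammatory cells and sometimes adjacent normal mucosa, while reflux or other inflammation can raise COX-2 in controls. To erase a severalfold difference, most tumour biopsies would have to contain very little cancer, or most controls would have to be appreciably inflamed. Neither is likely with biopsies from visible tumour and normal mucosa. A biopsy that is half normal tissue would only roughly halve the excess, and activated tumour stroma tends to add COX-2 signal. Composition should therefore mainly widen the spread and prevent you from assigning all the signal to malignant cells.

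With porphobilinogen deaminase stable, you should expect the COX-2 to reference ratio to be higher in the carcinoma group. As a rough estimate, the median should be severalfold higher, although the exact size is hard to predict. The tumours will probably vary widely, with some strongly elevated and some overlapping the normal range, so the ratios are best viewed on a log scale. About 20 patients per group should be enough to show the increase, which you can report as raised COX-2 mRNA in carcinoma tissue.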